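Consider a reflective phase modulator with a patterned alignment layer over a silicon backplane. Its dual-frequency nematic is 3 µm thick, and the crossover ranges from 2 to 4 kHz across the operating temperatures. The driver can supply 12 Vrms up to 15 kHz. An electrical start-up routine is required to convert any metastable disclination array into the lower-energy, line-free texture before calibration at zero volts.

The task is to remove a stored configuration using a stimulus that will then be withdrawn. Such a stimulus can make a sample look uniform while leaving it able to recover its former pattern, probably because the barrier to real rearrangement remains uncrossed. In this device the natural stimulus is a low-frequency voltage, and the stored configuration is the array. Transmissive patterned cells can regain part of their grid after this drive. The modulator may do likewise, in which case the calibration would record removable lines as permanent pixel errors.

The routine should therefore not depend on low frequency alone. In transmissive cells, an initial passage through the crossover generates strong director fluctuations that destabilize the lines. As a starting point, apply 8 Vrms and sweep from 10 kHz to 1 kHz over tens of seconds, which brackets the crossover at every operating temperature. Hold at 1 kHz until alignment is mostly vertical and no lines remain, then remove the voltage. Transfer to silicon needs verifying, so repeat the routine at both temperature extremes. Unpolarized images of the relaxed device should show no periodic remnants.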